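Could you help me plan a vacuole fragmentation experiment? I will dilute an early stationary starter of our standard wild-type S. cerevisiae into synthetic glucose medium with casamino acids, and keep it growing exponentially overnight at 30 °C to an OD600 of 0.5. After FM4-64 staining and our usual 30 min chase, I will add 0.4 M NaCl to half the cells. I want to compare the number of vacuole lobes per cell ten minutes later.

Your schedule fits these cells. I would start from a 3 h chase and check strains individually if you were staining the early stationary starter itself, since dye is said to reach vacuoles much later at that stage. Your wild type will have been dividing exponentially all night, so the ordinary log-phase timing applies.

Here is how I would run it.

1. Pulse the growing culture with 2 µM FM4-64 for 5 min, wash, and chase in growth medium for 30 min at 30 °C.
2. Split the stained cells. Bring one half to 0.4 M NaCl and give the other an equal volume of medium without added salt.
3. Mount each sample in its own treatment medium, so that mounting does not reverse the osmotic change.
4. Collect z-stacks at ten minutes with matching settings, and count lobes from coded images.
5. Repeat with independent cultures, comparing treated and untreated halves within each.

Book the microscope around the 30 min chase you already use.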